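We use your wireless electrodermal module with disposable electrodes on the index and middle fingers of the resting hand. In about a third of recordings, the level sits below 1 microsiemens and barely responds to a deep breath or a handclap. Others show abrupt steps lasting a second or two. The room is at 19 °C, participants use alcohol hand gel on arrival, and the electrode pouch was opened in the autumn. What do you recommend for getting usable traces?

Start with a fresh pouch of electrodes. Gel dries out after opening, which would explain both the low levels and the steps from intermittent contact. Cold hands and alcohol gel are probably adding to the problem.

- Use isotonic electrodes made for electrodermal recording. Reseal the pouch, date it and use it within the stated period after opening.
- Replace the hand gel with a rinse in lukewarm water, then dry gently. Alcohol dries the skin, so save sanitiser for afterwards and don't abrade the site.
- Warm the room to 22 to 24 °C, as cold fingers sweat less.
- Attach the electrodes 5 to 10 minutes before recording. Tape the leads with some slack and support the hand, without squeezing the fingers.

To confirm the cause, compare old and fresh electrodes on one warm-handed colleague. You should typically see about 2 to 20 microsiemens, with a rise starting 1 to 3 seconds after a sharp breath. Use that breath test before every session, and move to the palm if the fingers stay flat. A few people, perhaps one in ten, respond very little even with good contact.

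If steps persist, wiggle each lead while recording and replace any that reproduces them. If they occur with a fixed resistor across the leads too, move the receiver closer and check for dropped data, then send us a sample trace.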